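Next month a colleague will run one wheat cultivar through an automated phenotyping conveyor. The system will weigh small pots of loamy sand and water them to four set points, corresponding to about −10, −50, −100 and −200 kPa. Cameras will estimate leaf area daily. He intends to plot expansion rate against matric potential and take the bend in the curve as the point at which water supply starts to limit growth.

The curve will be useful, but it cannot carry that interpretation. Soil strength is likely to rise along the same axis, unseen by the balances and cameras. At the two driest settings, potted loamy sand can offer around three times its wet resistance to penetration. That much resistance reduces leaf growth in young wheat even when water and nitrate are in good supply. The bend could reflect hardness, water deficit or both, in proportions that are not established.

He should add spare planted pots at every set point, filled exactly like the imaged ones. Once the plants have brought them to weight, he should test the root zone with a 2 mm, 30° cone penetrometer. Nutrient doses should be equal at all four levels.

If resistance is low and flat across the series, hardening is unlikely to matter. If it rises, the cause of the bend stays open, and varying strength independently of matric potential would be the first follow-up to try. I recommend running the experiment with both quantities reported at each level, and presenting the curve as a response to soil drying.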